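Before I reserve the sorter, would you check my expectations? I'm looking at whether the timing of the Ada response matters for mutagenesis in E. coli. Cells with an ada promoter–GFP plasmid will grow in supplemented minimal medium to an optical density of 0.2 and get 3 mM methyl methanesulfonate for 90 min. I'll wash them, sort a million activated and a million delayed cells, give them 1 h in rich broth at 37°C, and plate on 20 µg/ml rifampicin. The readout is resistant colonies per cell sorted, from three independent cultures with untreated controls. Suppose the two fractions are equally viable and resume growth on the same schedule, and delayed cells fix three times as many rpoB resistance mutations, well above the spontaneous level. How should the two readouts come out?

If this experiment misled despite clean controls, the likeliest hidden step would lie between fixing a mutation and forming a colony. A new rpoB mutant still contains sensitive RNA polymerase, and one hour in broth may not allow enough segregation and new synthesis for every mutant to survive rifampicin. Untreated controls would not reveal this, because their mutants mostly arose earlier and already express resistance. To erase a threefold difference, however, mutants from the delayed fraction would have to be recovered only a third as efficiently. With equal viability and the same growth schedule, the losses should be similar, as should any multiplication during recovery. The short outgrowth should therefore lower both readouts while largely preserving their ratio.

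A second possibility is misclassification. The dim gate could include cells that have lost the plasmid or have only just activated and not yet matured their GFP. These would tend to narrow the contrast, but they would need to make up a large share of the gate to hide it. That is unlikely with plasmid selection and well-separated gates.

The more practical limit is the number of colonies. As a rough illustration, a recovered frequency of one in 100,000 gives ten colonies per million cells, whereas one in a million gives just one. Being well above the spontaneous level does not guarantee comfortable counts, although sparse counts would make the ratio noisy without changing the underlying difference.

The delayed fraction should give about three times as many resistant colonies per sorted cell as the activated fraction, with both absolute values probably understating the mutations fixed. The expectation is sound. Before booking, plate a million unsorted treated cells through the same recovery to check the yield. Plate each sorted fraction in full, and sort more cells if the activated fraction would give fewer than a few tens of colonies in total.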